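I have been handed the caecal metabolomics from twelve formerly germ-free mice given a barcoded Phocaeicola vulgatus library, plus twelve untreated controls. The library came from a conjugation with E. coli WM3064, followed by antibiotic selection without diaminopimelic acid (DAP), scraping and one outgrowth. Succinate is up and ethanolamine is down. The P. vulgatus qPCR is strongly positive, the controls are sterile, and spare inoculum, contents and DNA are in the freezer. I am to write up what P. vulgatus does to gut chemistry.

Before I make P. vulgatus the subject of any sentence, I need to know that it was alone. The qPCR only sees its own target, and the controls never received the pool. WM3064 carried the transposon and probably resists the antibiotic, so DAP starvation may have been the only barrier. Leftover DAP, cross-feeding or escape from auxotrophy could have let some cells reach the scraper. I don't know how likely that is, but E. coli that can grow in a germ-free mouse commonly reaches a billion cells per gram.

I'll start by spreading the saved gavage material on plates with and without DAP and incubating them in air, where P. vulgatus cannot grow. Colonies confined to DAP plates would point to donor. Colonies without DAP would suggest an escapee or some other contaminant. Empty plates from N library cells would cap the culturable donor fraction near 3/N, with 95% confidence. A contaminated stock will need a separate counterselection that P. vulgatus tolerates, then fresh checks of purity and insertion diversity.

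Even empty plates won't settle what grew in the mice, so my priority is shotgun profiling of the caecal DNA. I'll run it beside germ-free samples, extraction blanks and a sample spiked with WM3064. Any E. coli signal needs donor-specific markers and culture behind it, because DNA can come from dead cells. For loads, I'll divide each species' reads by its genome size, rescale those values to sum to one, and multiply by flow-cytometry cells per gram.

If I detect only P. vulgatus, I can report monocolonisation and the detection limit. If both are there, I'll describe a mixed exposure and give both loads. Should testing prove impossible, I'll write "animals given the library" and say that carryover remains unexcluded.

Finding donor would put both headline results in doubt, since E. coli makes succinate and consumes ethanolamine. Acetate, formate, lactate and ethanol would be suspect too. I would plot them against donor load, but even without a correlation I'd want the key differences repeated with pure wild-type P. vulgatus.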